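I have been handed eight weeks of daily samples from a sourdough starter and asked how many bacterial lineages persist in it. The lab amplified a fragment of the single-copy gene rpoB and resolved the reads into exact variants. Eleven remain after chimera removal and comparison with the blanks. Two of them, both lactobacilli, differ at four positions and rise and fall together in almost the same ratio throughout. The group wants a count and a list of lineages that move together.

Could those two be one organism counted twice? That worry belongs to markers such as 16S, where a genome often carries several copies that need not be identical. One cell can then contribute two variants that track each other. With 16S data I would classify both sequences and search whole genomes for them, because the behavior of their ratio cannot settle whether they share a cell.

But these reads come from rpoB, and each genome carries it once. Two real alleles therefore represent two lineages, however closely they travel. There is no second locus to find, so searching genomes for one would add nothing.

I will count in the ordinary way and report eleven lineages distinguishable at this fragment, noting which persist through all eight weeks. Then I will calculate correlations on both counts and proportions, since depth and normalization can each make variants move together. If the two lactobacilli still track, they go on the list as an associated pair. They may interact or simply respond alike to feeding, and these data cannot tell me which.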